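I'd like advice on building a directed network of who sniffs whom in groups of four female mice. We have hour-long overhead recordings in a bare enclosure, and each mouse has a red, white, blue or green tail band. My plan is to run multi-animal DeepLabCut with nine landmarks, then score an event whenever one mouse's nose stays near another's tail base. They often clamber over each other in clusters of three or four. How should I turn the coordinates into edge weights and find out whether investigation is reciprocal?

Your weights will depend most on having noses and tail bases correctly located during contact. That is when multi-animal mode drops points and swaps identities, even with much more training data. Pairs that spend the most time tangled together could therefore lose the most events. With four banded mice always in view, I would use single-animal mode, which predicts every named point without having to assemble bodies.

1. **Set up the project.** Choose `multianimal=False` and enter 36 parts, including `red_nose`, `red_tailbase`, `white_nose` and so forth. Join parts only within a mouse.
2. **Train on contact.** Annotate all four mice by band color, sampling clusters generously. Grow the training set by around 200 frames per round until held-out performance levels off.
3. **Validate the points.** Hand-label unseen clustered and dispersed scenes. Require the correct mouse and landmark, within a tolerance tighter than your sniffing distance. Calculate target match (correct points divided by all hand-labeled points) and prediction match (correct points divided by predicted points). Choose between models by target match, since prediction match can look excellent while many noses are missing.
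4. **Clean the tracks.** Count location, landmark and identity errors separately. This mode can increase the first two, which could create false sniffs. Flag abrupt jumps and unrealistic body lengths, and remove any interval when a mouse is absent.
5. **Build the edges.** For each ordered pair A and B, find bouts in which A's nose stays within your chosen distance of B's tail base for a minimum duration. Divide total bout time by that pair's usable observation time.
6. **Assess reciprocity.** Compare the A-to-B and B-to-A weights, treating each group as an independent replicate.

The evidence for the tracking advantage is limited, and better keypoints do not guarantee better behavioral scores. Check detected bouts against a few manually scored clips. If false events prove more damaging than missed ones, multi-animal mode may still suit you better.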